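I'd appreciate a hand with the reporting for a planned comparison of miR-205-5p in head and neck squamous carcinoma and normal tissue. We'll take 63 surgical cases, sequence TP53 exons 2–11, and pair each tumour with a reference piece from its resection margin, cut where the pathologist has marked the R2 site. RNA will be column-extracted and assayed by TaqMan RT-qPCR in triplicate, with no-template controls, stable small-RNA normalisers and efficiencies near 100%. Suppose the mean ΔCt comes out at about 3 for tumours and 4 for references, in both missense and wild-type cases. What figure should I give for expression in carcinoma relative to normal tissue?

With efficiencies near 100%, your ΔΔCt of 3 − 4 = −1 gives twofold higher expression in tumours than in references. What that means depends on what the reference contains.

A clear margin might hold a few infiltrating cells, but R2 denotes macroscopic residual tumour. Cutting at that mark samples the place where visible cancer was transected, so your reference is likely to contain substantial carcinoma. That could change the result greatly. As a rough illustration, if carcinoma expressed ten times the normal level, a reference drawing 45% of its RNA from tumour would give about a twofold difference. Because miR-205 is abundant in squamous epithelium, differing amounts of stroma or muscle could also produce that single cycle. Agreement between TP53 groups doesn't help, since both share the sampling problem.

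You therefore can't give a carcinoma-versus-normal figure from this design. You could report only "about twofold relative to tumour-involved (R2) margin tissue", from which the true ratio cannot be recovered. Before collecting, confirm with the pathologist that R2 has its standard meaning and isn't a local site label. Take references instead from clear margins or distant, site-matched mucosa, with an adjacent section confirming tumour-free, non-dysplastic epithelium, and calculate the paired ΔΔCt against those.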